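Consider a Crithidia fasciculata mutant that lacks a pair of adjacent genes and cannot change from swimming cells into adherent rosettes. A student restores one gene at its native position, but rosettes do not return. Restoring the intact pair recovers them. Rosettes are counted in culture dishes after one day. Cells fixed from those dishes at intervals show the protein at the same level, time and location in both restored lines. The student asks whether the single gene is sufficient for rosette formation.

A failed rescue is informative only if the restored protein was present where the phenotype was scored. This becomes a difficulty when a trypanosomatid construct is checked in culture and development is then scored in an insect. Because regulation is largely post-transcriptional, a construct can behave normally in medium and produce RNA in the gut without producing detectable protein there. Such an experiment calls for staining insect-derived cells beside a whole-locus add-back.

Here, however, the protein was measured in the very dishes in which rosettes were counted. No change of environment separates the expression check from the outcome, and the ordinary interpretation applies.

The student should compare rosette counts for wild type, the deletion and both restored lines across independent cultures, and present the staining alongside. The intact pair shows that the defect can be repaired, while the single gene supplies properly expressed protein without repairing it. The gene alone is therefore insufficient for rosette formation in this deletion background under these culture conditions. That claim requires no mosquito infections.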